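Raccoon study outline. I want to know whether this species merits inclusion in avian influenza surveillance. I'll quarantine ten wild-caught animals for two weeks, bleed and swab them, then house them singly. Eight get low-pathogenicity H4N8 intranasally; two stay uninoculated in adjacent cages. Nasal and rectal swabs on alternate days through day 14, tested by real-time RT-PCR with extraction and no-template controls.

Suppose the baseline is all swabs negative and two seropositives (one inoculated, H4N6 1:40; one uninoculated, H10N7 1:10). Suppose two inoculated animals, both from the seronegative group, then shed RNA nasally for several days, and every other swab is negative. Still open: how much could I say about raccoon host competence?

My first thought is whether existing antibodies hid susceptibility. The H4N6 antibodies could plausibly protect against H4N8, but only one inoculated animal had them. Setting it aside changes two of eight to two of seven, which leaves my reading intact. The H10N7 animal was uninoculated, and its low titre against another subtype matters little.

Could the RNA be leftover inoculum? The uninoculated animals can't control for that, since they received none. However, nasal clearance is fairly rapid, so several days of detection favours replication, especially if the signal holds or rises. RNA still doesn't establish infectious virus, and two negative neighbours, with at most two shedding sources and no direct contact, barely test transmission.

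I could say that raccoons are probably susceptible to this strain, with nasal RNA shedding in two of seven seronegative animals (roughly 4 to 71% at 95% confidence) and no detected rectal shedding or spread. Host competence would remain unproven. I would culture the positive swabs and add convalescent serology around day 21 to catch infections that swabbing missed. Together with the baseline antibodies suggesting natural exposure, this would justify pilot serological surveillance, but not calling raccoons a reservoir.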